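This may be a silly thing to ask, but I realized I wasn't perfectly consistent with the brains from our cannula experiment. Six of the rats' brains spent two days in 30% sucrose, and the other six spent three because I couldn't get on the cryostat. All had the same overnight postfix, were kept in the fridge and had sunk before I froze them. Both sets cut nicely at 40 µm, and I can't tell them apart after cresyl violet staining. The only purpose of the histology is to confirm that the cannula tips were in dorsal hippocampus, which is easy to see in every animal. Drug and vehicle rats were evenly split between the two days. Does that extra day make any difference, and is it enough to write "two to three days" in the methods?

No, the extra day makes no difference here, and "two to three days" is enough. Sucrose is there to protect the tissue during freezing, and once a fixed brain has sunk, another day in the fridge won't affect your ability to locate a cannula tip.

For the methods, you could write: "Brains were postfixed overnight, cryoprotected in 30% sucrose at 4 °C for two to three days until they sank, frozen and sectioned at 40 µm. Cannula placements in dorsal hippocampus were verified in sections stained with cresyl violet."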